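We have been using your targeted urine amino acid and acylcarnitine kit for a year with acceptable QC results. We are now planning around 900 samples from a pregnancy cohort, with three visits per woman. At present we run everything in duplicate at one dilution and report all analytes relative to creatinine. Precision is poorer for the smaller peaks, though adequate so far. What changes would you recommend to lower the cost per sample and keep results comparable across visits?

The largest saving will come from running samples singly, with about 10% repeated as independent preparations. That cuts study sample runs from 1,800 to about 990.

1. Check your existing duplicates first. Single measurements are reasonable where the CV is below about 15%, or 20% near the quantification limit, and small relative to biological variation. Keep duplicates only if a key analyte needs them.
2. Protect the small peaks. Measure specific gravity beforehand and pilot a lower dilution for dilute urines, checking ion suppression and linearity. This helps keep changing urine concentration from causing visit-dependent nondetects.
3. Put each woman's three visits on one plate in random order, and balance outcome groups across plates.
4. Reserve one kit and calibrator lot if possible. Aliquot enough pooled cohort urine to run every 10 to 12 samples throughout, alongside the kit controls.
5. Avoid relying on creatinine alone, since its excretion can change through pregnancy. Report raw, creatinine-adjusted and specific gravity-adjusted results, choosing the primary measure in advance. Flag glucose and protein, which raise specific gravity.
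6. Treat values below the limit as censored, because substituting a constant before normalizing can create false trends.

Standardize collection time and freeze promptly at -80 °C. Amino acid excretion normally rises during pregnancy, so include late visits in the pilot to check the upper calibration range.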